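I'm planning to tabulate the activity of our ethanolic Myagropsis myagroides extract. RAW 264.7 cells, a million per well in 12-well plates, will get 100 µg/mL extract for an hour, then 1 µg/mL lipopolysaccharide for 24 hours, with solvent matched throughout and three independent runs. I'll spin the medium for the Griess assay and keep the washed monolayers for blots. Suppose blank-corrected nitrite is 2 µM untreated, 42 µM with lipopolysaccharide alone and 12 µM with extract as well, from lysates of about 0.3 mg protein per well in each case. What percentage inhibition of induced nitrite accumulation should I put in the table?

The first thing to consider is whether the extract simply leaves fewer cells making nitric oxide. To explain this drop, it would have to remove about three-quarters of them. Dead macrophages largely detach or leak their contents, yet your washed monolayers give about 0.3 mg protein in every condition. Protein is an imperfect measure of viability, but it would be very unlikely to hide killing on that scale.

A brown algal extract could also affect the Griess reading. Its colour would tend to raise absorbance, understating inhibition, and an extract-containing blank handles that. Its phenolics might consume some nitrite, but they would need to remove about 30 µM to explain the result, and nothing here points to that. Spiking nitrite into medium with extract would check this if you later want to claim reduced synthesis.

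Subtracting the untreated baseline, lipopolysaccharide induces 40 µM alone and 10 µM with extract, so inhibition is 100 × (1 − 10/40). Put 75% inhibition of induced nitrite accumulation at 100 µg/mL in the table, with the spread from your three runs, and note that protein recovery was unchanged.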